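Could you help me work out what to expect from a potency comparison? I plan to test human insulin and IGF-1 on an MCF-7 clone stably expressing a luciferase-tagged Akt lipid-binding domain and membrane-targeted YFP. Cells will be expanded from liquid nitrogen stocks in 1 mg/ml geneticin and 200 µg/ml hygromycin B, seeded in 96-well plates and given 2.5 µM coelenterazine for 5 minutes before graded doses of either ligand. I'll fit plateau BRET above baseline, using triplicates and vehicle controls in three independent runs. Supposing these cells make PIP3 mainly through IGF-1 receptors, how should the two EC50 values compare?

Your signal rises when the luciferase-tagged domain moves to the membrane and approaches YFP, so it reports PIP3 and PI(3,4)P2 regardless of which receptor drove their production. Without that recruitment, both ligands would give traces resembling vehicle. Substrate decay largely cancels in the ratio, and your vehicle wells cover residual drift.

Could insulin receptors supply the same signal? MCF-7 cells have them, and if they dominated, insulin could match or beat IGF-1. Under your assumption, however, they should add at most a small response at low insulin doses. Insulin must mainly act through IGF-1 receptors, which it binds roughly a hundredfold or more less tightly, and hybrid receptors also favour IGF-1.

I also considered whether freezing and thawing could alter sensor expression or responsiveness. To overturn the comparison, this would have to shift one ligand's potency relative to the other by at least an order of magnitude. Recovery of a stable clone under double selection is unlikely to do that. Both ligands use the same sensor in the same cells, so modest drift would mostly affect their curves together.

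You should expect IGF-1 to have the clearly lower EC50, by roughly one to two orders of magnitude. As rough estimates, it should fall around a nanomolar to a few nanomolar, with insulin at tens to hundreds of nanomolar and broadly similar maximal responses. Your plan is suitable as it stands, with insulin doses extending into the low micromolar range to define its upper plateau.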